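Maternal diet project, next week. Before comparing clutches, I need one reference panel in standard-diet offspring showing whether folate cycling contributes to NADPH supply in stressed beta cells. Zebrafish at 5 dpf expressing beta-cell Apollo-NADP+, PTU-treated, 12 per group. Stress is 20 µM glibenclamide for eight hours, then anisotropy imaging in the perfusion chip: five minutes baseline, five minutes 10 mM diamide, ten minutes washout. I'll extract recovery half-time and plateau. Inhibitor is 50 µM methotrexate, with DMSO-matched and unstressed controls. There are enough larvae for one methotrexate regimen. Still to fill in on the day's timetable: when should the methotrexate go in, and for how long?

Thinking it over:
The easy entry would be to add methotrexate with the glibenclamide and leave both for eight hours. But I want to know what supplies NADPH once the cells are stressed, and that schedule would have them becoming stressed with folate metabolism already impaired. They would have hours to lean harder on pyruvate cycling or the pentose phosphate pathway, so normal recovery could hide a real contribution. Slower recovery would also be ambiguous, since prolonged nucleotide shortage in a growing larva could change the stress response itself. Overnight treatment would worsen both problems.

Could I just put it in the chip, then? Methotrexate is charged, enters larvae slowly and doesn't directly block the main NADPH-producing folate reactions. It inhibits dihydrofolate reductase, after which the reduced folate pool has to run down, and that may be slow in beta cells that are mostly not dividing. Five minutes of baseline is unlikely to be enough. Dihydrofolate reductase also consumes NADPH, so a very brief block might even nudge the signal the wrong way. I need an exposure that allows depletion but starts after the stress is largely established.

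PTU and DMSO worry me less because every group shares them, and the unstressed larvae given methotrexate will show any effect unrelated to glibenclamide. The clock matters more. Four groups of twelve at twenty minutes each would take sixteen hours if imaged singly, so even with several per run, dosing everyone together would give the last larvae a much longer exposure than the first.

I'll add methotrexate six hours into the glibenclamide, for the final two hours, and keep it in the perfusate through diamide and washout, with identical timing in the controls. I'll stagger dosing by imaging slot, with the groups interleaved. I'm fairly confident that late addition is right, though less sure that two hours gives full inhibition, so I won't treat unchanged recovery as proof that folate cycling contributes nothing.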